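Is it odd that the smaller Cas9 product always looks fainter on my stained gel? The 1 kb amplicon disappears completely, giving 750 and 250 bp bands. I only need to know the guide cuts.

No, that's just what you should see. Stain signal follows DNA mass, and cutting gives equal numbers of the two fragments, so the 250 bp band should be about a third as bright as the 750 bp band. With the amplicon completely gone and two products that add up to 1 kb, your guide cuts well in vitro and you can go ahead.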